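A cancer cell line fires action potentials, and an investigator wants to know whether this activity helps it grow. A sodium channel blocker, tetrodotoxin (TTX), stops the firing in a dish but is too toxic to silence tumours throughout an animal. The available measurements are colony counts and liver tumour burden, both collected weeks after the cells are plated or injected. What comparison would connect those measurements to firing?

Start with how the endpoint arises. If the net growth rate g depends on activity a(t), then approximately

ln[N(T)/N(0)] = ∫ g(a(t)) dt,

where N is cell number and the integral runs from plating or injection to the endpoint T. The result therefore reflects activity throughout the assay.

A day of TTX followed by washing places all the inhibition before that interval. Moreover, silenced cells can compensate by raising their excitability, so activity may overshoot once the blocker leaves. If firing promotes growth, pretreated cells can then outgrow controls, falsely suggesting that firing restrains them. Injecting quickly probably just moves the overshoot into the animal.

It follows that inhibition must continue while growth occurs, which leads to these steps.

1. Compare vehicle, continuous 1 µM TTX, and 24 hours of TTX followed by washout. If firing promotes growth, expect fewer colonies under continuous block and possibly more after washout.
2. Count colonies, since short-term viability may not change. Include non-excitable cells, which should be unaffected.
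3. Track activity through phospho-CREB before treatment, during block and repeatedly after washout. Add patch clamp or calcium imaging where possible.
4. For animals, express luciferase and the ligand-gated chloride channel PSAM4-GlyR in the cells. Inject them intrasplenically and give uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week.
5. Test cells with and without the channel, each with ligand or vehicle. Verify silencing, which depends on the chloride gradient, and shorten dosing gaps if ligand withdrawal causes overshoot.
6. Begin on day three to test outgrowth, or at injection to test seeding.

Firing promotes growth if verified, sustained inhibition reduces it while the specificity controls remain unaffected.

The overshoot is inferred from signalling and growth, and its duration is unknown, so no waiting period can be assumed to remove it. Animal evidence is limited. Estimate effect size in a pilot, and check washout for each blocker, exposure time and tumour type.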